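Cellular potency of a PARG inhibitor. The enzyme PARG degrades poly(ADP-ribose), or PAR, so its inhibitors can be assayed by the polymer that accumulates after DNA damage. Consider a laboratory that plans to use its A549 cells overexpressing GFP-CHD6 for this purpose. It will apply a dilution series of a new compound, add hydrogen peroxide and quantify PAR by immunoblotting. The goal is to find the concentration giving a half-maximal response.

An inhibitor of degradation can preserve only the polymer that a cell makes. Overexpressed CHD6 lowers PAR in A549 cells, and in peroxide-treated HEK293 cells the reduction is strong even with PARG inhibited. A shallow or flat dose response could therefore reflect the cell line, and an effective compound could be discarded.

The assay's range must be established before any titration. Expose GFP-CHD6 cells and matched GFP-only cells to 5 µM of an established PARG inhibitor for 1 hour, with and without 1 mM peroxide in culture medium. Blot whole lysates for PAR, GFP and a loading control, and verify induction in the GFP-only pair. Where few cells express the construct, stain for PAR and measure only those that do.

Similar induction would support using either line. Much lower induction with CHD6 leaves little signal for fitting a curve, and rescaling to percentages will not restore it. Biotin-PAR beads, which solve the corresponding problem in binding assays, do not measure cellular potency. This laboratory should determine potency in GFP-only or parental cells with confirmed induction.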